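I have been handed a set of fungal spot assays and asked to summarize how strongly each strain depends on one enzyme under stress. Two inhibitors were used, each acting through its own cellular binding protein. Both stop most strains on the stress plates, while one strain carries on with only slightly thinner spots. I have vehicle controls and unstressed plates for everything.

What do I actually know about inhibition inside that strain? Very little. Its relatives show that the compounds are active, but poor entry, efflux, or scarce partners could blunt both. Those explanations are guesses, and the precedent is too thin for a correction factor. Still, I should expect deletion to hurt more.

I need two independent deletions per background, preferably complemented at the native locus. I will spot fivefold dilutions beside the parents, with and without stress and drugs. Untreated mutant against untreated parent gives dependence, roughly 5^n-fold for n lost spots, allowing for any unstressed defect. If the mutant fares worse than the treated parent, inhibition was probably incomplete. If a drug harms the mutant further, I must suspect other targets.

Even a mutant that outgrows the other mutants could mislead me, because its lead might exist only on agar. I will check the ranking in triplicate shaken cultures for up to 96 hours. For now, my summary will call the weak response a probable lower bound.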